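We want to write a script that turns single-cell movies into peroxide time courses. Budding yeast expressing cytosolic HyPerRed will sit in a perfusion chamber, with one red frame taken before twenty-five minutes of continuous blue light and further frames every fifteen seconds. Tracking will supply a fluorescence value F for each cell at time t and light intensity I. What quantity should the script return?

Each measurement is the product of a cell's starting brightness F(0), its relative response to peroxide S, and the fraction D of signal remaining after fading:

F(t,I) = F(0) × S(t,I) × D(t,I).

Dividing by F(0) leaves S × D. In yeast under sustained blue light, this product is flat for a couple of minutes and then decreases even though S increases, with bleaching the probable cause. A script that stopped here would report the wrong direction.

To isolate S, we need an independent measure of D. Fitting a decay to the sensor trace won't serve, since the fit can absorb slow changes in S. Instead, record separate cells expressing C199S, with matching settings and timing at every intensity. This variant is insensitive to peroxide, so its S equals 1 and its F/F(0) measures D.

If both probes share the same D, it cancels:

R(t,I) = [F(t,I)/F(0) for a sensor cell] / [mean of F(t,I)/F(0) over C199S cells].

R describes relative change, with values above 1 indicating more peroxide. Make the matching C199S movies a required input, and return R for every sensor cell from the first frame onward.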